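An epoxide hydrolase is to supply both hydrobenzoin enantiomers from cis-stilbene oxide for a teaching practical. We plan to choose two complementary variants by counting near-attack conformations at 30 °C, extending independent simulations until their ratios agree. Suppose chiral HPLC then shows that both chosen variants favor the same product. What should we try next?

Inadequate sampling is the usual suspect, but the independent runs would already agree. More telling is that the score describes readiness for an event, and readiness can be normal when completion is blocked. Fly larvae short of moulting hormone can get through one moult on extra cholesterol, probably using residual enzyme activity, without being able to finish development.

Here simulated water stops at about 2.8 Å from the carbon, whereas most transition states lie at about 2.4–2.7 Å. The phenyl rings' clashes and stabilization probably emerge over that last stretch. Errors happen to run either way, at around 10 kJ/mol, so the desired variant may be among the rejects.

With such substituents, counting is no better than guessing. Restore the rejected candidates and optimize both transition states in 300–350-atom clusters with B3LYP-D3(BJ)/6-31G(d,p). Confirm that the model reproduces known variants of each preference, then assay candidates with large energy gaps of opposite sign.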